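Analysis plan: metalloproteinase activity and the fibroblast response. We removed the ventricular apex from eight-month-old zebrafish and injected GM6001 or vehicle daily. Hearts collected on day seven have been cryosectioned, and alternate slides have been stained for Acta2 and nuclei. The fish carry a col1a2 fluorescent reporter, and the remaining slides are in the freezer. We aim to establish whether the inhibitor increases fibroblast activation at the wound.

We will measure activation by fibroblast abundance and postnb and fn1a/b expression within reporter-positive cells, excluding fli1a+ endocardium. Acta2 counts would mislead, because fibroblasts in resected zebrafish hearts activate without detectably inducing acta2, while the extra interstitial Acta2+ cells under GM6001 lack the col1a2 reporter. Since that evidence rests on one reporter, we will calculate the fraction of nonvascular Acta2+ cells that are reporter-positive, expecting nearly zero, and confirm with tcf21. Reporter-negative cells will be described as having undetermined identity, and we will not call them "myofibroblast-like".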